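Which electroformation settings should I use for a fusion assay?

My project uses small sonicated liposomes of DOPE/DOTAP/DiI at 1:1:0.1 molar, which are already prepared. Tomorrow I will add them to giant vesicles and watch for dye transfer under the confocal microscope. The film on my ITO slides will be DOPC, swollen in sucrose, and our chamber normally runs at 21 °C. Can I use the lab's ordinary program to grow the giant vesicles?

Yes, run your ordinary program at 21 °C.

Swelling temperature becomes a concern when the film itself consists of DOPE/DOTAP with around 5 mol% aromatic dye. That much dye encourages neighboring bilayers to connect at room temperature, which is the likely reason such films have to be electroformed near 3 °C.

Your film is DOPC. It forms fluid, separable bilayers at 21 °C, far above its chain-melting temperature. The DOPE, DOTAP and DiI are all in the small liposomes, which meet the giant vesicles only after growth has finished, so they cannot affect swelling. You have no reason to chill the chamber.

Spread the DOPC thinly, remove the solvent under vacuum, fill with sucrose, and apply your usual AC field for the usual time. Transfer the product into glucose of matching osmolarity and let it sink. Take a few images before adding the small liposomes, so that you have a background level for the DiI channel, and then follow the membrane signal with the same acquisition settings.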